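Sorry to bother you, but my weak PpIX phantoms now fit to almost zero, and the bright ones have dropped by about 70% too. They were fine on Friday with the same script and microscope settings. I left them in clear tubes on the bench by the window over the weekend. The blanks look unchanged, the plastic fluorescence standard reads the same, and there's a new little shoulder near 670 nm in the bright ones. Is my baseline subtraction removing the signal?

Your baseline subtraction is probably fine, and the PpIX has almost certainly photobleached by the window. The new shoulder near 670 nm is typical of its photoproducts, and the unchanged blanks and plastic standard argue against an instrument problem.

To confirm, overlay Friday's raw spectra and today's before any baseline subtraction. If the 635 nm peak has already shrunk, the loss is in the samples. Rerunning Friday's files should also give Friday's answers. Only if the raw peak is intact would I examine the baseline, checking that its fitting region excludes the new shoulder.

The loss isn't reversible and won't be the same in every tube, so remake the whole set. Use stock that has been kept dark, or dissolve fresh powder in DMSO, and check one bright phantom against Friday's value first. If that also reads low, check the stock's absorbance and suspect aggregation, which is common in water. About 0.1% Tween 20 helps, though changing the recipe means recalibrating.

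Prepare the new ones in dim light, wrap the tubes in foil and ideally use them the same day. For short storage, keep liquid phantoms dark at 4 °C, then bring them to room temperature and mix gently. Freeze the stock in small aliquots, and close the excitation shutter between readings, since the microscope will bleach them too.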